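Pull-downs are supposed to show whether swapping a plant immune receptor's recognition domain has changed what it detects. But I read that the former target can stay associated even with that domain gone altogether. The rest of the receptor suffices, so a successful swap looks unsuccessful.

Light-driven artery contraction has a similar difficulty as a test of calcium channel blockers. With strong illumination, a fully effective drug barely reduces force, probably because the engineered light-gated channel lets calcium in itself. Both signals outlive the thing they were meant to track.

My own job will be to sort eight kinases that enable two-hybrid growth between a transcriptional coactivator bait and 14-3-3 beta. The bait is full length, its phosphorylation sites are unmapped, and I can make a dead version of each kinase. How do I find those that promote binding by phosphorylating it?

I too have a signal with more than one possible source, so removing one source might not dim it. Catalysis is my recognition domain or native channel. Because 14-3-3 binds many kinases, a dead one could probably sustain growth as a physical link, and I'd wrongly dismiss its catalytic role.

I'll log any such hit as undetermined and keep it. All eight go into mammalian cells with the bait, as active and dead pairs at similar expression, beside empty vector. I'll measure phosphoprotein stain over total immunoprecipitated bait, and capture by immobilized prey over input. To advance, the active form must reproducibly top both controls on both ratios.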